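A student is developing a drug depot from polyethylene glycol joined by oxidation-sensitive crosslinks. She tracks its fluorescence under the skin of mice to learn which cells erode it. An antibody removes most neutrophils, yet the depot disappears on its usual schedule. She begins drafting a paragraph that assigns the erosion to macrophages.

**Does her result justify that paragraph?** It does not. The few neutrophils still arriving could produce enough oxidant, so their role is undecided.

**What should she do?** She should compare erosion in gp91phox-deficient and matched normal mice to test the oxidative burst. She should also sample depots after irradiation and stem cell transplantation, before and as erosion begins.

**What would implicate neutrophils?** Erosion would stall without the burst and restart as neutrophils return after transplantation. Macrophages could still contribute. This reasoning comes from hyaluronic acid, so her polymer may behave differently.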